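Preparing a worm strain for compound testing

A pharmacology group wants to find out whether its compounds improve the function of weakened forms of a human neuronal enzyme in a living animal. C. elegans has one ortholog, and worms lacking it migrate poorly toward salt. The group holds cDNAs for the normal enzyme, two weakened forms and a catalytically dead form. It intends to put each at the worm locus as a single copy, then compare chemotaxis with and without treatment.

The most consequential choice is what surrounds the cDNA. Preserving the worm gene's promoter and 3′ UTR seems the most faithful option, yet an accurate, transcribed insert of that kind can be indistinguishable from a deletion. A usable enzyme may then be abandoned as incompatible with the worm. Human PTEN at daf-18 is subject to this failure, although it functions at single copy in the construction below.

1. Assemble the native promoter, GFP::T2A, the in-frame human coding sequence with its stop codon, and the unc-54 3′ UTR. Follow these with a loxP-flanked cassette encoding neomycin resistance and pharyngeal GFP.

2. Integrate by cutting immediately after the start codon, using arms of about 500 bp that flank the worm reading frame. Retain the cassette, which permits expression and is easy to follow in crosses.

3. Generate a matched null using the same guide and arms without the human sequence.

4. Validate the normal enzyme before anything else. Let a gradient develop overnight from a 50 mM NaCl plug, and allow 100–200 adults per plate to move for 40 minutes. Compute (A−B)/(A+B), where A and B are the salt-zone and control-zone counts. Include wild type and null that day, with plates as replicates. Rescue need not be complete, but it must stand well clear of plate variation.

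5. If rescue is absent, overexpress the cDNA in the relevant tissue from an extrachromosomal array, whatever sequencing and RT-PCR show. A positive result suggests revising the knock-in's expression.

6. Place the weakened and dead forms in the same validated layout and compare them with the normal human form. The dead form should match the null. Only then begin treatment.

Support for this layout comes from PTEN alone, so step 4 is the check for any new gene. Increased protein is an unconfirmed explanation, and no single component has been shown responsible, which is why the whole arrangement is copied. Avoid it where native 3′ UTR control is essential or under investigation. Where the human protein cannot engage worm partners, alter conserved residues of the worm gene.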